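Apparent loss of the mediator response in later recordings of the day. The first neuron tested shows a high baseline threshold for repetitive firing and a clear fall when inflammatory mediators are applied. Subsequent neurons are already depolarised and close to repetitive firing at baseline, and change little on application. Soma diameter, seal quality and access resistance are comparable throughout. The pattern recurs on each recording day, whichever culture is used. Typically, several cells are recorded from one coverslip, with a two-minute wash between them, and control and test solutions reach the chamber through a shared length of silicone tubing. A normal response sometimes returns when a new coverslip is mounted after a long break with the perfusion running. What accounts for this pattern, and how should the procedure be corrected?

The likeliest explanation is mediator carry-over, leaving later neurons sensitised before their baseline is measured. Each application exposes the whole coverslip, sensitisation can outlast a two-minute wash, and silicone can retain and release lipophilic mediators such as PGE2.

1. Record one neuron per coverslip, plating more, smaller coverslips to maintain throughput.
2. Replace the silicone with separate PTFE control and test lines that meet at the chamber.
3. Rinse the chamber and outlet between coverslips with 70% ethanol, water and then plenty of saline.
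4. Keep unused coverslips in the incubator, and interleave vehicle controls.

To locate the source, mount a fresh coverslip immediately after an application, before changing the tubing. An abnormal baseline implicates the apparatus, whereas a normal one points to previous exposure of the cells. Restrict existing analyses to first cells recorded with clean lines.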